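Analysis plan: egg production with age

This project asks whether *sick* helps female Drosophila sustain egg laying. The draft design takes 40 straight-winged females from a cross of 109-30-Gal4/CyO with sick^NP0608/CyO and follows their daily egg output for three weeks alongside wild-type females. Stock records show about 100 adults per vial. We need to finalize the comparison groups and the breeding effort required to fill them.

The proposed experimental group will be replaced because it is not expected to reach adulthood. The driver 109-30-Gal4 is a *sickie* (*sick*) insertion that fails to complement the lethal sick^NP0608 allele. Treating it as neutral predicts one third straight-winged offspring and three vials, whereas the realistic yield is close to none. No progeny counts accompanied that finding, so we will check one small brood. Any escapers would be too few and too selected to represent the genotype.

Experimental females will instead carry 109-30-Gal4, temperature-sensitive Gal80 and *sick* RNAi. They will develop at 18°C and move to 29°C as adults. Controls will share the driver, Gal80 and temperature schedule, with a control RNAi. Wild-type controls would confound knockdown with the driver's own disruption of *sick*.

A pilot of each new cross will supply the usable adult fraction f and adults per vial A. Each group of 40 females will require 80/(Af) vials on average, rounded up with a margin. The primary outcome will be the difference between groups in cumulative eggs per female.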